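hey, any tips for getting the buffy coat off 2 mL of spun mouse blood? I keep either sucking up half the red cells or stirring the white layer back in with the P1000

Swap the P1000 for a P200 with a wide-bore tip, or trim a few millimeters off a normal one. The buffy coat from 2 mL is only a few tens of microliters, and a P1000 pulls too hard to control. A narrow tube also helps by making the layer thicker.

Spin the anticoagulated blood at about 800 to 1,000 × g for 10 to 15 minutes at room temperature, ideally in a swinging bucket with the brake off. Remove the plasma to about 2 mm above the white layer. With the tube at eye level and your elbow braced, depress the plunger before entering the liquid, hold the tip just above the layer, and draw slowly while circling. Collect 200 to 300 µL in two or three passes. If you stir it up, just spin again.

Some red cells always come along, so accept them and clean up afterward. Add about 10 volumes of ACK lysis buffer for 3 to 5 minutes at room temperature, dilute with PBS, spin at 300 to 400 × g for 5 minutes, and wash once. If you need to avoid lysis, respinning the collected material in a narrower tube lets you take a cleaner second cut.

If you just want total leukocytes for flow or DNA, I'd skip the buffy coat and lyse the whole sample in about 20 mL of ACK for 5 minutes, repeating briefly if the pellet stays red. You'll usually lose fewer cells that way. For mononuclear cells, dilute the blood 1:1 with PBS, layer it over about 3 mL of density medium in a 15 mL tube, and spin at 400 × g for 30 minutes at room temperature without the brake. Medium at about 1.083 g/mL suits mouse cells better than the human 1.077, and the band sits well clear of the red cells, so it's much easier to pick up.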